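A lipid analyst would expect the total amount of a stored lipid to be the fairest measure of its removal. In Fabry mouse kidney, however, enzyme treatment lowers ordinary forms of the lipid Gb3 while hydroxylated forms persist, for unknown reasons. Including them compresses the differences between treatments.

Contributions can also subtract. When two nearly equal tones are used to test a patch of chinchilla hair cells, neighbouring currents oppose one another, and little signal reaches the electrode. In kidney and ear alike, the aggregate understates what its parts are doing.

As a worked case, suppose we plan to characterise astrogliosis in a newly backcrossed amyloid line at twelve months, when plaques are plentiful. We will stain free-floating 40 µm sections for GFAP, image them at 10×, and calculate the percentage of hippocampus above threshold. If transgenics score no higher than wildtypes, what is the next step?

This percentage is also an aggregate, open to both dilution and subtraction. Astrocytes beside plaques correspond to the responsive lipid. Those farther away resemble the persistent lipid if unchanged, and the opposing currents if they lose GFAP. Such loss can carry the total below wildtype despite strong focal astrogliosis, so the line could be mislabelled as unreactive. The analogies cannot tell us whether this occurs here, and laboratories report differing results, so it must be checked.

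Whereas the ear requires a different pair of tones, these components can be separated in the existing images. Size-filter the same thresholded mask, beginning with a minimum of 1400 µm². On pilot overlays, visible clusters should remain and most solitary astrocytes should vanish. If large wildtype networks survive, revisit the threshold and cutoff before fixing them. Then express retained area as a percentage of region area. Report this clustered coverage with total coverage for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, because both measures and regions can disagree in direction.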